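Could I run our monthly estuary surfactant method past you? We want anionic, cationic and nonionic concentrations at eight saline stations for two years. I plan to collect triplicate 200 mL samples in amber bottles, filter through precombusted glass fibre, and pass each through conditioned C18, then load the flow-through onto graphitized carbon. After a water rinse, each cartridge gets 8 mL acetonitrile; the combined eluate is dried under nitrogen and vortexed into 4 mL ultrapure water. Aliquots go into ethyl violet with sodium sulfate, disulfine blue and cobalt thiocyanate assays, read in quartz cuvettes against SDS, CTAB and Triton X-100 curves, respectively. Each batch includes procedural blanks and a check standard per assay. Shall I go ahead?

Each of these colour tests measures how much dye or cobalt complex is carried into an organic phase, so we need to ask what else could carry it or hold it back. Seawater ions can ferry dye across, but extraction and the water rinse should remove most of them. Detergent from glassware should show in the procedural blanks. Natural surfactants will respond too, and filtering removes particle-bound material, which is acceptable if we understand the results as dissolved SDS, CTAB and Triton equivalents.

The harder problem is that all three classes end up in one tube, concentrated up to fiftyfold. Anionic and cationic surfactants pair tightly with each other, and pairing with dye is exactly what two of our assays depend on. Anionics will probably be in excess in an estuary, so they could outcompete disulfine blue for the cationics, while losing some of their own signal. We could then record almost no cationics for two years whether or not they were present. Blanks and single-compound check standards would look perfect, because neither contains the competing partner.

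Extraction could produce the same low reading. Cationics cling to glass and residual silanols on C18, while graphitized carbon holds anionics at charged sites. Plain acetonitrile may release neither completely, and the dried residue may not fully redissolve in water. Since these losses can vary with salinity and organic matter, they could pass for differences between stations.

I would hold the launch for two changes. First, we should separate the anionic and cationic fractions by ion exchange before the colour tests. Second, we should validate the whole revised procedure using low- and high-salinity station water, spiked before filtration with each standard alone and in realistic mixtures, alongside unspiked portions. We start once recovery is adequate and similar alone and mixed. I am fairly confident that masking is a real risk, though its size here is unknown.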